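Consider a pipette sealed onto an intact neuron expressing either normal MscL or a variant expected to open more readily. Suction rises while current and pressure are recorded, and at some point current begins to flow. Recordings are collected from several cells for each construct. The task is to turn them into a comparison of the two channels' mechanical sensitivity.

The channel senses tension, whereas we measure pressure. For a simple membrane patch, τ = γ + rP/2, where γ is membrane–glass adhesion (1.6–3.7 mN/m), r is approximately the tip radius, and P is suction (1 mmHg = 133 Pa). Comparing pressures therefore requires matched pipettes.

It also requires that suction load the membrane. In an intact cell, the cytoskeleton probably resists the initial stretch. If that resistance governs when current starts, different channels will show similar thresholds. This would explain why early, partial responses, seen as bursts of small events, can conceal a mutation's effect. Repetition often brings larger, less noisy full responses that close sharply on release and reveal the difference. A sensitive variant's threshold can then fall by nearly half.

The procedure follows from this reasoning.

1. Because conversion takes repetition, ramp to about 150 mmHg with 6–10 MΩ pipettes, pass through any flickers, release, allow recovery and repeat to obtain several full responses.
2. Because history matters, fix ramp speed, rest and maximum cycles in pilots. Ten cycles is a starting guess.
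3. Because sorting by threshold would be circular, classify by waveform, blind to pressure and construct. Exclude sweeps that never regain baseline.
4. Because mixing classes shrinks the difference, read pressure at the first evoked current or clear slope change and average each class separately per patch. Compare full thresholds, with cells as replicates.
5. Because some patches never convert, report their fraction, along with partial thresholds and cycles to conversion. Partial values cannot replace full ones.

The mechanism is inferred from limited evidence, so test its predictions. Full thresholds should stabilize when plotted against cycle and match excised patches, which have less cytoskeletal support. Identically stimulated reporter-only cells should show nothing comparable.

Partial thresholds near the pressure ceiling may also look artificially alike. The argument may fail for inactivating or tether-gated channels, and early responses may better represent undisturbed cells.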